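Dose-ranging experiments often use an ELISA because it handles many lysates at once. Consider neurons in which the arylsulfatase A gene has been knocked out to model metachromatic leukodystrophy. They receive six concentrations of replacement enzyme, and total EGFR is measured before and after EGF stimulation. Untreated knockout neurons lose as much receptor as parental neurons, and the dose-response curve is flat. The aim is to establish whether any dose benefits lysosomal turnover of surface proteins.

The usual approach treats EGFR as representative of all receptors and reads a flat curve as treatment failure. Its flaw is that a normally degraded receptor leaves nothing to rescue, while other cargo may still be stalled. Diseased neurons can clear EGFR yet need replacement enzyme to clear the coxsackievirus and adenovirus receptor (CAR), which enters through lipid rafts. Extra doses or EGFR replicates cannot expose this.

Repeat the series with an ELISA for each receptor, keeping parental and untreated controls. Stay with differentiated neurons, because progenitors may show no defect. Trigger CAR uptake in separate wells with recombinant canine adenovirus type 2 fiber knob at 200 ng/mL for 15 minutes at 4°C, then change to ligand-free medium at 37°C. Sample at 0, 0.5 and 2 hours, adjusting until parental neurons show clear loss.

Normalize to total protein and plot each receptor's percentage of baseline against dose. If only CAR persists, report a cargo-selective defect and read rescue from its curve. Support for this pattern is narrow and comes from another storage disease, so let the paired curves decide whether it holds here.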